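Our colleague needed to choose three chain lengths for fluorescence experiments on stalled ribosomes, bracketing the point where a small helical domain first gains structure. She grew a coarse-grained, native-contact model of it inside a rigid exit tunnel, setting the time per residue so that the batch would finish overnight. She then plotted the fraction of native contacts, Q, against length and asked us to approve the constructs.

Such curves come from adding residues while earlier ones diffuse outward. If addition outruns that movement, Q can rise artificially, apparently through crowding, so her constructs could be too short. The interval must allow for transport even if the domain folds only after release. Evidence for this effect is limited, so she should check directly by rerunning with a tenfold longer interval and comparing mean Q at each length, with uncertainties from independent trajectories. If the profiles differ, she should keep slowing until they agree, and only then choose constructs.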